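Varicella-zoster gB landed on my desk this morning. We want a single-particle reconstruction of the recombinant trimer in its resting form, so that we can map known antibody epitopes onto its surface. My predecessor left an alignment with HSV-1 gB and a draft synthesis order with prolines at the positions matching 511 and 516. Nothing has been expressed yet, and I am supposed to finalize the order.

I am removing both prolines. In HSV-1 gB, either one traps an open, primed intermediate, because the closed trimer needs straight central helices just as the postfusion trimer does. Full-length wild type stays mostly closed when gently extracted, so I will start there, using DDM/CHS at pH 8. For uniformity, I can try the counterpart of the closed-state disulfide S392C/A527C, without prolines. Since I am extrapolating to a related virus, I will subclassify the particles in three dimensions and look for straight helices and a sealed apex before mapping any epitopes.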